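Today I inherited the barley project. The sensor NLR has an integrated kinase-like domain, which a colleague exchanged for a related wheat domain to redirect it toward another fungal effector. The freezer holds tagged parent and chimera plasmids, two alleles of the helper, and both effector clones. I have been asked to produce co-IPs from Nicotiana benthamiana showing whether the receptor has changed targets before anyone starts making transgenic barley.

I need to decide what an old-effector band would mean before I see one. The beads will capture the whole receptor, and everything outside the swapped domain is still the parent. If the old effector associates there, even through another plant protein, it will come down however well the swap worked. With only parent and chimera, I could mistake that for failure or a wider recognition range.

This behavior is known from just two rice receptors expressed transiently, so I cannot assume it in barley. I can check it with one extra clone.

First, I will remove the kinase-like domain and join the sequences on either side. That construct belongs in the opening experiment. An unrelated effector would only tell me whether the bait is sticky.

Second, I will blot pilot inputs and reduce the inoculum of any overabundant effector, perhaps from OD600 0.6 to 0.06. That makes the lanes comparable, though it may well leave the association intact.

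Third, I will pull down all three receptors with each effector on the same day. I also want a stable negative prey whose failure to bind has been confirmed in vitro.

Fourth, I will purify the wheat domain and look for complexes with each effector by analytical gel filtration.

Fifth, I will score cell death in separate leaves with the helper, leaving out effector and helper in turn as controls. The second helper allele is my fallback for autoactivity.

My recommendation on transgenics will rest on that fifth step. If the new effector gains a band, binds the wheat domain and triggers death, I have support for engineered recognition. If the old one neither binds that domain nor activates the chimera, yet comes down with both chimera and deletion, I will record unproductive association and still recommend going ahead.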